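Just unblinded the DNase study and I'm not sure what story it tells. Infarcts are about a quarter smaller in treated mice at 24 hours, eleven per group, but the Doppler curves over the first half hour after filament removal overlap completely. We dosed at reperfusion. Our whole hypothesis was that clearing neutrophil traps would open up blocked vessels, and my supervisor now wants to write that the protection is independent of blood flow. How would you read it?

I'd read it as protection with no detectable change in early cortical reperfusion. "Independent of blood flow" goes too far, and your hypothesis is still open. Doppler samples a small patch of cortex without resolving capillary patency, and traps mostly accumulate over hours, after your recording ended. Also check where the curves plateau. A bare filament blocks mainly mechanically, so controls can regain most of their flow unaided, leaving DNase little to improve.

There are three explanations worth considering, in this order:

1. DNase improved microvascular perfusion later, or outside the probe's view. A probe over the core can miss the border tissue you saved. Test this with intravenous fluorescent lectin a few minutes before collection, counting the fraction of CD31-positive vessels that filled. Repeated speckle imaging would add the regional picture.

2. DNase reduced inflammation or barrier damage. That would support your supervisor's reading, and could coexist with better flow. Look at IgG leakage and neutrophil infiltration in matched regions, bearing in mind that smaller infarcts alone will lower both.

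3. The benefit is smaller than it looks. With eleven per group, a 25% reduction probably has a wide confidence interval. Check edema correction, deaths and exclusions by group.

The quickest start is any tissue you have left. Stain for citrullinated histone H3, Ly6G and fibrin or platelets to see whether traps and plugs actually decreased, and map the spared tissue against the probe position.

For the next cohort, I'd measure capillary patency at about four to six hours, with a 24-hour group if you can afford one. The earlier point matters because better perfusion at 24 hours could simply reflect more surviving tissue. If traps fall but patency is convincingly unchanged, a mechanism beyond flow becomes much more credible. If controls reperfuse almost fully, a collagen-coated filament may leave a deficit to treat by activating platelets. It may not respond to DNase and can enlarge infarcts, so pilot it separately.

For now, you could write: "DNase reduced infarct volume at 24 hours without detectably altering cortical laser Doppler flux during the first 30 minutes of reperfusion. Later perfusion and capillary patency were not assessed."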